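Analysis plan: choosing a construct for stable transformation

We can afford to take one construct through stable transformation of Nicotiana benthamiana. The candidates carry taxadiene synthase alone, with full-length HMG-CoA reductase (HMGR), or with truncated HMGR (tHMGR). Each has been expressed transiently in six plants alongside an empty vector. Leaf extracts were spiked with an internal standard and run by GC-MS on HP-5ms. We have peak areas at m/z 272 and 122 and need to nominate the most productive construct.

We will not rank these areas yet. HMGR, and especially tHMGR, raises a native compound that elutes about 0.1 minute before taxadiene and shares m/z 272, 257, 122 and 107, so an unhelpful construct could win. We will express each reductase without the synthase and inspect full scans for that compound's extra ions, 218, 203, 175 and 147. If it is present, we will adjust the chromatography until mixed synthase-only and reductase-only extracts give two peaks, then rank on taxadiene alone. Any candidate whose peaks stay merged will be recorded as undetermined.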